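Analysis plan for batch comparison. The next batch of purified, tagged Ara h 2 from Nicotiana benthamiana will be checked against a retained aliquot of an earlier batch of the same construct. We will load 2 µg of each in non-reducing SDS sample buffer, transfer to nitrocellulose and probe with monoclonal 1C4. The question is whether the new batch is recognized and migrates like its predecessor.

The earlier batch will serve as the positive control. A recombinant control is misleading on a non-reducing 1C4 blot when the test sample is natural Ara h 2 purified from roasted peanuts, which is detected only after reduction. Here, sample and control are the same tagged plant-made protein, and 1C4 detects it with or without reductant. The control therefore represents the sample, and DTT is unnecessary. We will keep the non-reducing buffer and compare band position and intensity directly between the two batches.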